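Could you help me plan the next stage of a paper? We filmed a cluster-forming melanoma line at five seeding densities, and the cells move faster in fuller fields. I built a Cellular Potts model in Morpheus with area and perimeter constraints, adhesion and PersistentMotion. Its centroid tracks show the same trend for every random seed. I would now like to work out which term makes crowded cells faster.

First find out whether your simulated cells stay whole. Area and perimeter penalties do not keep pixels joined, so a propelled cell can break apart and slip through neighbours that should stop it. That inflates speed in crowds, whatever the seed.

1. Replay the densest runs with one colour per cell. Count each cell's connected components, allowing for periodic edges, and plot the fraction with more than one against density.
2. Add ConnectivityConstraint and repeat all five densities with everything else unchanged. This is the decisive test, because the trend can reverse.
3. Confirm that lone cells still migrate realistically, since the constraint rejects moves. Recalibrate if needed, and repeat over plausible propulsion strengths and contact energies.
4. Compare persistence time against density in the films and the model. Speed that rises without persistence is a further reason for suspicion.

If the speed-up vanishes with the fragments, treat it as an artefact. If it survives in intact cells, remove terms one at a time to find its cause.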